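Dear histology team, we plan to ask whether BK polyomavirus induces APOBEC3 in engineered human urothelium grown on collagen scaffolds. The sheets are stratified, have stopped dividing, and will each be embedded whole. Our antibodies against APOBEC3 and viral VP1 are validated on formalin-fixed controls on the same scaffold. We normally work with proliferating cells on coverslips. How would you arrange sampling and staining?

Thank you for the details. Most people would worry first about antibody performance after fixation on collagen, but your validation covers that.

We would pay more attention to the move into a resting, unfamiliar material that can be examined only once. Habits formed on vigorous cultures tend to end an experiment while slower ones still have nothing to show. Microbiologists who read antibiotic plates at the customary two days miss sulfonamide-resistant mutants, whose colonies grow so slowly under the drug that plates are kept for a week.

If you sample sheets when you would sample coverslips, you might similarly decide that the model cannot induce APOBEC3. We can only suspect this for your scaffolds, but the delay is known in intact ureter. There, day 14 tissue can be full of viral antigen with hardly any APOBEC3. Staining arrives with the cytopathic stage, largely in virus-negative cells next to those being extruded.

Please centre a pilot on day 21, with additional infected and mock sheets at day 14 and, if mocks stay healthy, day 28. We will co-label several levels and score infected, adjacent and distant cells separately. If your sheets behave like ureter, APOBEC3 should rise as VP1-positive cells start leaving the surface. For the main experiment, choose the date with active extrusion and intact surrounding epithelium.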